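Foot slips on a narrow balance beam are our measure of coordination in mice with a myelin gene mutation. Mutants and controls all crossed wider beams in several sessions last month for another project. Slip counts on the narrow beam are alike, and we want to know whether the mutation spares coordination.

Slips counted equal the slips an untrained mouse would make, minus those that practice prevents. The mutants' measured excess is therefore their untrained excess minus any extra benefit they drew from the wider beams. These terms can cancel despite equal exposure, even on a demanding beam.

To separate them, test littermates with no beam history, or add an unfamiliar challenge, such as an irregular ladder, alongside a beam retest. Meanwhile, report the null as coming from practised mice. This reasoning extends limited rotarod evidence, so a hidden deficit is only a possibility.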